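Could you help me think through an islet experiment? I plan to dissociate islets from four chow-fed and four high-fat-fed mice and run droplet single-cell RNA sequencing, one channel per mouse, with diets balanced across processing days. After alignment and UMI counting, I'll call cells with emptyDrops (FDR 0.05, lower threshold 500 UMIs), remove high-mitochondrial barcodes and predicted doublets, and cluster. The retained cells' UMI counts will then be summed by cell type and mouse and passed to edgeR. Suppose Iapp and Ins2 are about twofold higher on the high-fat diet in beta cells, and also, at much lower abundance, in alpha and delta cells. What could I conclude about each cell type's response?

Let's start with what goes into a droplet: one cell plus some surrounding fluid. Mouse islets are mostly beta cells, and those damaged during dissociation release abundant Ins2 and Iapp RNA. Using emptyDrops tells us which droplets contain cells, but leaves that ambient RNA in their counts, as does doublet removal.

Is there enough to matter? Ins2 can make up roughly a tenth or more of beta-cell transcripts, so even a few percent contamination could give an alpha cell tens of UMIs. If beta cells double their expression, the background roughly doubles too. Because that happens in every high-fat channel, edgeR can report a convincing diet effect in cells that never responded. Matching fold changes at much lower abundance are just what we would predict. Iapp is also natively expressed in delta and some alpha cells, so its counts there are probably a mixture.

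We can therefore conclude that both transcripts rise about twofold in relative abundance in beta cells. The alpha and delta increases most likely reflect ambient RNA and do not establish a response. We should estimate each channel's background from its empty droplets, correct with SoupX or CellBender, and check that Ins2 disappears from endothelial and immune cells. Any surviving change needs confirmation by in situ hybridisation.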